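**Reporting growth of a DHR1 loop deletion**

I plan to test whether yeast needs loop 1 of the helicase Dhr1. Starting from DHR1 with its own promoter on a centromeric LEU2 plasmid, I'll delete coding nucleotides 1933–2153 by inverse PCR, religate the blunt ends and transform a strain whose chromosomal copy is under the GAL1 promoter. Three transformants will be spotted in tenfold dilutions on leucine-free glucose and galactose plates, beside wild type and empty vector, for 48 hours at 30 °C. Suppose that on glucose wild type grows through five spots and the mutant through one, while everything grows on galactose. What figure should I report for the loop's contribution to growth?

Four tenfold steps would suggest a roughly 10,000-fold defect, but first check what the construct encodes. Nucleotides 1933–2153 inclusive span 221 bases, which is 73 codons plus two bases. Religation therefore shifts the reading frame after codon 644, and translation will run into a premature stop. The product loses the loop and everything downstream, roughly half of this essential helicase.

Could the poor growth also reflect a shortage of protein? It could, because the early stop invites nonsense-mediated decay and the fragment may be unstable. Even abundant fragment, however, would not be expected to work. The mutant should resemble the empty vector, with growth in the densest spot coming from Dhr1 left over after glucose shuts off the chromosomal copy. Growth on galactose only shows that this copy still supports the cells, and all three transformants will share the same design error.

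Redesign the primers to remove whole codons, for example nucleotides 1933–2154, which deletes residues 645–718, after checking those against the intended loop boundaries. Sequence the gene, repeat the spotting, and compare mutant and wild-type protein by western blot on glucose, so that any defect can be separated from low abundance.

You should report no figure for the loop's contribution. This result would show only that a frameshifted DHR1 allele fails to complement.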